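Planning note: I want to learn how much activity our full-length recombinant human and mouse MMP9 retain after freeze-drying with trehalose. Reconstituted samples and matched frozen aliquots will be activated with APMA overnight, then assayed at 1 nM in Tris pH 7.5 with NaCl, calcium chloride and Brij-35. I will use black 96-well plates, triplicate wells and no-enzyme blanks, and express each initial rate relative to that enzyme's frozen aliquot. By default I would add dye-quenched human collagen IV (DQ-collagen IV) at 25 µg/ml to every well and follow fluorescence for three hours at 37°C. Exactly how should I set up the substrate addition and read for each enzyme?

The quantity required is a ratio of initial rates for the same enzyme before and after drying. Any substrate will serve, provided that the frozen reference gives a slope well above the blank and proportional to active enzyme.

Several possible problems are already controlled. Human and mouse proenzymes may activate differently with APMA, but each is compared with its own identically treated reference. Trehalose should be greatly diluted at 1 nM enzyme, Brij-35 limits adsorption, and calcium maintains the fold. The blanks account for substrate drift.

The substrate is harder to defend. MMP9 is called a type IV collagenase, but it cleaves intact collagen IV much less readily than denatured collagen. Signal from a labelled preparation can therefore depend on how much is partly unfolded, and a useful rate with the human enzyme does not guarantee one with the mouse enzyme. Normalization cancels a species difference in turnover, but cannot rescue a denominator close to zero. Since nothing in this experiment requires collagen IV, DQ-gelatin is the better reporter. It is cleaved readily by both enzymes and still engages their fibronectin-like substrate-binding repeats.

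For either species, each well receives 50 µl of 2 nM activated enzyme, and each blank receives buffer with matching APMA and trehalose. After warming to 37°C, 50 µl of prewarmed 50 µg/ml DQ-gelatin is added by multichannel pipette, giving 1 nM enzyme and 25 µg/ml substrate. Dried and frozen samples share a plate, which is sealed and read immediately at about 495 nm excitation and 520 nm emission, every minute at fixed gain. Gelatin curves may bend well before three hours, so only the early linear portion is fitted. Retention is the blank-corrected dried slope divided by the corresponding frozen slope.

Collagen IV carries a real, avoidable risk of rates too small to compare, so both enzymes should be assayed with DQ-gelatin.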